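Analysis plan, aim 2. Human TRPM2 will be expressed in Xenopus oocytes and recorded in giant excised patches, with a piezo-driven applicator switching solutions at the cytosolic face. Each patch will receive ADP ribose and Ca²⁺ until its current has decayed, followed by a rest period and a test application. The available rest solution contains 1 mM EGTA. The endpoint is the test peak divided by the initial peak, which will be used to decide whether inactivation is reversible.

A zero ratio after EGTA will not count as irreversibility, because inactivated human TRPM2 appears to trap the roughly 1 nM Ca²⁺ remaining. Each patch will therefore receive a second, equally long rest in 10 mM CDTA, pH 7.1, which chelates Ca²⁺ to calculated low picomolar levels. This solution will omit Mg²⁺, which competes for CDTA, and ADP ribose, which stabilizes inactivation. Test pulses will last 1–2 s. The primary comparison is the paired difference in ratios. Partial recovery confined to CDTA will support trapping. Existing evidence is qualitative, so no effect size is assumed.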